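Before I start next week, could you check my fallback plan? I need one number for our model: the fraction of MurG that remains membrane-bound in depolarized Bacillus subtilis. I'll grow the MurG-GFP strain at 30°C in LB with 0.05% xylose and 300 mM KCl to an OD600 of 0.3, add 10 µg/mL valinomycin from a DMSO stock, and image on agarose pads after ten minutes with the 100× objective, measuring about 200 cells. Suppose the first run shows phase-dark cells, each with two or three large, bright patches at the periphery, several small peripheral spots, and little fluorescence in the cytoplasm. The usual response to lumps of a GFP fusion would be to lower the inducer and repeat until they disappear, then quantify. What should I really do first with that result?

Lowering the xylose makes sense if the lumps come from overexpression, but you would have seen them only in treated cells. Inclusion bodies are possible, although they tend to be polar and refractile, and several peripheral spots in phase-dark cells are weak evidence for them. Lysis fits poorly with phase-dark cells, and free GFP from a cleaved fusion would fill the cytoplasm. Plasmolysis from the KCl is also unlikely, since the cells have grown in it.

Depolarization itself remains a good candidate. It can disturb MreB and cluster fluid lipid regions, which MurG favors. The patches could therefore be membrane-bound MurG, exactly what you want to count. Diluting them until they disappear could just push a real response below detection, while making autofluorescence a larger share of your cytoplasmic signal.

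To tell these apart, you need cells that lack only the valinomycin. A look at the culture before treatment won't quite do, because the treated cells have also had DMSO, ten more minutes and time under a coverslip, where oxygen depletion can itself depolarize B. subtilis. The pad matters too, since one made in water or plain buffer would change both the osmolarity and the potassium gradient that sets the potential.

So first keep the xylose at 0.05%, split one culture between valinomycin and matched DMSO, and image both promptly with identical timing and settings. Make the pads from the same KCl medium, with drug or solvent as appropriate, and add Nile red to see whether the patches coincide with membrane. If large patches appear only with valinomycin and stain as membrane, count them as bound and quantify. Lower the inducer only if the DMSO cells have the same large lumps. I'm confident this comparison comes first, and moderately confident that it will show drug-induced clustering at the membrane.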